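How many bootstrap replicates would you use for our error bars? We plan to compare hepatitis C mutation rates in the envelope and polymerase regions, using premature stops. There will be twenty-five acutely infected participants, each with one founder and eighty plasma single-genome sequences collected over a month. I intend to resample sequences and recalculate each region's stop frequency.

Resampling assumes that the units carry independent information. Where several inherit one change, it reproduces the overcount however many replicates you run.

Your sequences can share stops in that way, since defective hepatitis C genomes sometimes propagate, probably aided by intact ones. One persistent envelope stop could make that whole region seem more mutable.

Define the events first. Screen tryptophan codons for G-to-A excess in APOBEC3 contexts, and analyse any editing targets apart, collapsing them only with evidence of descent. At ordinary sites, eighty genomes should almost never contain the same error twice independently, so pool the month's sequences and count each identical stop once per participant. For each region, divide three times that count by the possible stop-creating substitutions across all sequences. You will probably have few events, so replace the bootstrap with exact Poisson intervals on those counts.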